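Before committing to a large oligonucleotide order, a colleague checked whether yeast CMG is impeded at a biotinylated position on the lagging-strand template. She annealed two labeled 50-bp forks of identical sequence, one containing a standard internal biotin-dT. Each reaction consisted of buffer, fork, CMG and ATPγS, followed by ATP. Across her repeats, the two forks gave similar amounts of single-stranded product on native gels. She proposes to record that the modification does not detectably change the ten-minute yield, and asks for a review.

Bands like these arise when CMG loads on a fork's single-stranded arm, travels through the duplex and frees a labeled strand that migrates apart from the substrate. Their intensity therefore reflects loading as well as movement.

That becomes troublesome when a bulky protein such as traptavidin is bound to a short fork beforehand, because reduced loading can then pass for blockage. In that case one loads CMG before adding the protein and checks that the protein stays on the duplex. Her reactions, however, contain no biotin-binding protein. The biotin is a small, covalent part of the DNA, so there is no bulky partner to crowd the junction or to dissociate. Her direct comparison is the right one, and she can document and finish it in the ordinary way.

1. Confirm that both forks are fully annealed and used at the same concentration, about 5 nM.
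2. Treat them identically, with 50 nM CMG and 0.1 mM ATPγS for two hours at 37°C, followed by about 2.5 mM ATP for 10 minutes at 30°C.
3. End the reactions in buffer containing 0.5% SDS, 20 mM EDTA and micromolar single-stranded competitor, and keep the samples unheated for native electrophoresis.
4. Divide each lane's product signal by its total signal, and correct for any free strand present without helicase.
5. Calculate the modified-to-unmodified ratio within each repeat, and report the mean with its uncertainty.

Provided that both yields stand clearly above background, a ratio near one supports her statement. She has sensibly limited it to the ten-minute yield, since an endpoint says little about brief pauses. The conclusion concerns the modified base itself, and it needs no additional mixing orders or retention tests. She can enter it as written and place the order.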